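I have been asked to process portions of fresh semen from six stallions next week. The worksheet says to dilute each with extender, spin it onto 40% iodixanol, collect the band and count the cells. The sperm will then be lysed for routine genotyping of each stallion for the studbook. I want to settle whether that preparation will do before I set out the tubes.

I should use the plain 40% cushion, just as the worksheet says. It catches nearly all the sperm, which is what this job requires.

A cushion falls short when the aim is to select live sperm with intact DNA. Dead and DNA-fragmented stallion sperm float on 40% beside the good ones, so the band is about as damaged as the starting semen. For that purpose I would load the semen in 30% iodixanol between 40% and 20% layers and take the 20%/30% interface.

These cells, though, are going into lysis buffer to establish the stallion's genotype, and his dead sperm give the same genotype as his live ones. Selecting among them would cost me nearly half the cells, or about four-fifths in a highly fragmented sample, without changing the answer.

I will label one tube per stallion, lay the extended semen over the cushion and spin as written. Then I will collect the whole band, count it and send it on for lysis.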